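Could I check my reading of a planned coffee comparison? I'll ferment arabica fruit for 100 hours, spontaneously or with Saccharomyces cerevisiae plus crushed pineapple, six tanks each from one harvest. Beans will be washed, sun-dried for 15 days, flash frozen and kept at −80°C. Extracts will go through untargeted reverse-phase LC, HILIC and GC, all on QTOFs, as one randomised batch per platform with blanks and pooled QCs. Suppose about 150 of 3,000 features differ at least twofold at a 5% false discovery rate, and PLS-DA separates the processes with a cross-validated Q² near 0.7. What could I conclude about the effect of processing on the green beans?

My first thought is whether instrument drift could manufacture these differences. It would have to produce twofold shifts that line up with treatment, yet injection order is randomised within a single batch and pooled QCs will reveal unstable features. Typical variation of roughly 10–30% would mostly add noise, so I can dismiss that explanation.

I also wonder how well methods largely developed on biofluids and fresh tissues suit a hard, dry seed. They assume comparable extraction and ionisation across samples. Green coffee is rich in caffeine, chlorogenic acids and lipids, which can suppress neighbouring signals, but both groups share that matrix and the same washing and drying. A few percentage points of residual moisture could not create twofold changes. The seeds do remain metabolically active during early drying, but that is part of making the green coffee being compared.

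Could PLS-DA be overfitting twelve tanks? It readily separates arbitrary groups, but a Q² near 0.7 with whole tanks held out is much harder to get by chance, and the FDR-controlled results point the same way.

I would conclude that the yeast-plus-pineapple process reproducibly changes the composition of dried green beans from this harvest, with about 5% of measured features shifting at least twofold. Those 150 features probably represent fewer compounds, given adducts, fragments and overlap between platforms. The effect belongs to the combined treatment, since yeast and pineapple were added together, and any claim about flavour would need roasting and tasting.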